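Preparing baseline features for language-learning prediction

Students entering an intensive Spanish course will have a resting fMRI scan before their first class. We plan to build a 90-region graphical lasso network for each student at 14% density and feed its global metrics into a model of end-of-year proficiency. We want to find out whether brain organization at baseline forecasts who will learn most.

1. Regress the across-region average from each series before estimating networks. In young adults' 90-region graphs at about 5–25% density, this weakens motion correlations that otherwise persist, and which a predictor could exploit even under cross-validation.
2. Do not substitute an extra global-signal node, because the correlations survive it.
3. Build unregressed features too, since the less motion-dependent set is not automatically the more faithful one.
4. Correlate every feature with mean framewise displacement to see what remains.
5. Train both models on identical folds, and report both prediction scores with those correlations.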